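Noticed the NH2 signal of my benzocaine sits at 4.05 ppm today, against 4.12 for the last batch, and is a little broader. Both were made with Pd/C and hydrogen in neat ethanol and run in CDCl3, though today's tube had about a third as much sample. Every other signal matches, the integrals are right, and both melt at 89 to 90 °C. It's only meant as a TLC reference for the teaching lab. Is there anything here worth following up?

No, your benzocaine is fine. The position and width of an NH2 signal in CDCl3 depend on concentration, water content, temperature and traces of acid. A more dilute sample has less hydrogen bonding between molecules, so a small upfield move like 0.07 ppm is just what you'd expect, and slight broadening is normal for exchangeable protons.

With the other signals, integrals and melting point all matching, you can bottle it and use it as the TLC reference.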